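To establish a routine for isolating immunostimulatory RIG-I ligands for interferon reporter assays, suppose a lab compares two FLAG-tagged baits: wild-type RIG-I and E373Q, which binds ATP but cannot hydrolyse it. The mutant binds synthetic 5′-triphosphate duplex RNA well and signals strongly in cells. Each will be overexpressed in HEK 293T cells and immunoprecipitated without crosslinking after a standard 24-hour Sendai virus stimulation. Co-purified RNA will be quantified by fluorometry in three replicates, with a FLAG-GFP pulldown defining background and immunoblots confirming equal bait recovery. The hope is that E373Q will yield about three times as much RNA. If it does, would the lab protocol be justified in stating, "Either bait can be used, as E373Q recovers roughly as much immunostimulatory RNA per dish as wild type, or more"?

The proposed statement requires that the yield difference be real, that it depend on RIG-I, and that RNA mass track stimulatory activity similarly for both baits. Replicates and matched bait recovery address the first point, and FLAG-GFP addresses RNA sticking to the tag or beads. The third is assumed, because fluorometry counts host and viral RNA alike.

The mutation gives a specific reason to doubt it. ATP hydrolysis helps RIG-I release unsuitable RNA, including abundant host duplexes lacking a 5′-triphosphate. E373Q is therefore expected to retain more host material, such as structured ribosomal RNA. This would be true binding to the bait, so the GFP control would not remove it.

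The mutant's other properties do not settle the matter. Binding a synthetic ligand shows competence, but not selectivity amid a large excess of cellular RNA. Strong signalling could itself arise from prolonged binding to host RNA, which may do little once purified and offered to reporter cells with normal RIG-I.

Might a threefold yield still leave enough margin for the modest claim of roughly as much? It would only if activity per nanogram were at least about a third of the wild-type value, and nothing sets that floor. For illustration, 10 ng containing 30% active ligand supplies twice as much as 30 ng containing 5%. Overexpression might leave enough free mutant to capture viral RNA, but host RNA could also occupy much of it before Sendai ligands accumulate.

The statement would therefore not be justified, even with the hoped-for result. The protocol should specify wild type until both eluates have been titrated in the interferon reporter assay as equal fractions of a dish, and should admit E373Q only if its activity per dish proves comparable or higher.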